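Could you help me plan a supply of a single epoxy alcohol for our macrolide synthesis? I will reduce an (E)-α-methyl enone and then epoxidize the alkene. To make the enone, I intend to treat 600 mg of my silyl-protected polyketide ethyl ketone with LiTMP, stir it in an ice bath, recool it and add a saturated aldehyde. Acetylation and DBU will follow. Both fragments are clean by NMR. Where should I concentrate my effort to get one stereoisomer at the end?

Ordinarily you would optimize the epoxidation and trust DBU to deliver E alkene, but your ice bath undermines that assumption. Enolizing such ketones above −30 °C can give roughly one-quarter Z enone despite recooling, and stereospecific epoxidation carries that mixture forward.

Instead, enolize for 30 minutes at −78 °C and 20 minutes at an internal −50 °C, then add the aldehyde at −78 °C. Precedent is narrow, so take a small portion through elimination first. Check its crude vinyl integrals, and confirm E by an α-methyl to γ-proton NOE before reducing anything.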